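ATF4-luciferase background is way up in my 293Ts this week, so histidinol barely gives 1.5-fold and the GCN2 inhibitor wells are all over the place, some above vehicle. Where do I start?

Start with the cells, because a high baseline with weak induction usually means they're already stressed. With 293Ts, the usual reason is overgrowth or spent medium. Replate from a healthy flask so they're 50 to 70% confluent at dosing, and feed with fresh complete medium a few hours beforehand.

Next, ask what changed this week. Old medium can be short of glutamine, and a new serum lot can shift the baseline, so try a fresh bottle with your previous serum. If you transfect the reporter, a new plasmid prep or too much DNA or reagent can raise background, so go back to the old prep or try a quarter to half as much. Test for mycoplasma too, since it can deplete arginine and activate GCN2, and discard the culture if positive.

One plate should narrow it down. Compare current and fresh medium, each with vehicle, 2 mM histidinol, inhibitor alone, histidinol plus inhibitor, 200 nM ISRIB, and 100 nM thapsigargin. Run triplicates with matched DMSO and read at about six hours.

If both ISRIB and the inhibitor lower the baseline, GCN2 is already active, pointing to nutrients. If only ISRIB does, suspect another stress, such as ER stress. If neither does, look at reporter load and cell number, although ISRIB can fail against strong stress. A good thapsigargin response with a poor histidinol response calls for fresh histidinol.

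I wouldn't interpret the inhibitor scatter yet, since a 1.5-fold window leaves little room above noise. Check raw firefly and any Renilla counts separately, avoid edge wells, and dose without aspirating, because 293Ts lift easily. If particular doses stay reproducibly above vehicle, run a full titration, as some GCN2 inhibitors activate GCN2 at low concentrations or other stress kinases at high ones.

Thaw an early vial today as your fallback. If fresh medium and lower density don't restore your usual window, switch to it after two passages.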